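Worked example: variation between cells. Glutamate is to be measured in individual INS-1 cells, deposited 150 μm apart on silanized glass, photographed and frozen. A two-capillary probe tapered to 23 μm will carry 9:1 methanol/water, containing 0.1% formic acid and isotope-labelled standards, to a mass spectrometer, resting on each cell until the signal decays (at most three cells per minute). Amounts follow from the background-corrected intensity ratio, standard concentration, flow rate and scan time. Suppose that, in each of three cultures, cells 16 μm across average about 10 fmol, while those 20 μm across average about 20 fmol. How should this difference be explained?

Let's put the geometry up first. Treating the cells as spheres, we get about 2.1 pL at 16 μm and 4.2 pL at 20 μm. Dividing 10 and 20 fmol by those volumes gives roughly 4.7 mM in both cases.

Could brief solvent contact leave glutamate behind or carry it into the next cell's signal? Glutamate is small and soluble at these tiny amounts, freezing and methanol disrupt the membrane, and we wait for the signal to decay. The 150 μm spacing also far exceeds the probe's width. To manufacture this difference, we would have to lose half the glutamate selectively from small cells, yet incomplete extraction should affect large cells more. Carryover would tend to blur the groups together. Neither is a convincing explanation.

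Might larger cells alter ionization? They may suppress it somewhat more, but labelled glutamate experiences the same suppression, so the ratio corrects for it.

We should therefore explain the difference by cell volume. A 1.25-fold diameter gives a 1.95-fold volume, holding twice the glutamate at essentially the same concentration. The absolute concentration is approximate because deposited cells may flatten, but we have no need to invoke different metabolic states.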